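It is easy to conclude that a protein governs daily behaviour when flies overproducing it in their clock cells shift activity between day and night. Yet unrelated proteins can do this too, possibly because making them strains the cell. The parental controls make no extra protein at all.

Whenever a control lacks both the agent and what accompanies it, the accompaniment's effects get assigned to the agent.

**Exercise**

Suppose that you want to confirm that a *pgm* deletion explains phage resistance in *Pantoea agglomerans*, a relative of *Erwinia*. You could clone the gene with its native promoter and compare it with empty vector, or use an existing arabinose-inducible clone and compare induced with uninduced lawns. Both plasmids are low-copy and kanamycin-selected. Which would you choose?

**Solution**

Choose the native promoter. In the inducible design, sugar accompanies expression much as strain on the cell may accompany the fly protein, and it could make complementation look real or larger than it is. Unlike protein production, however, this accompaniment can be dropped.

In *Erwinia amylovora*, arabinose alone restores some phages' infection of a *pgm* mutant, without an evident bypass or a recovery in bulk exopolysaccharide. For *Pantoea*, that is only a suspicion. If you do use the inducible clone, titrate each phage on wild type, empty-vector mutant and complemented mutant, with and without inducer. Credit the gene only where it outperforms empty vector on the same sugar.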